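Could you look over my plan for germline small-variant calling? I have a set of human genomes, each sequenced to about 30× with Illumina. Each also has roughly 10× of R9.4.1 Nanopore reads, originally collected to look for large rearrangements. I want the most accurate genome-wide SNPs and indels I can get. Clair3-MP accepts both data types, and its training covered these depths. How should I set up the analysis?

The natural move is to supply every read and trust the network to discount the bad ones, but it does not reliably do so, even when trained at your depths. Thin Nanopore coverage introduces weak candidates and contradictory indel lengths in repeats, obscuring what Illumina had already resolved. Expect up to about three times the error, with indels hit hardest.

1. Make Illumina-only calling your default, and keep the long reads for rearrangements.
2. Verify each genome's aligned depth. Switch to joint calling for any whose Illumina coverage falls below roughly 15×.
3. If SNPs in segmental duplications become a priority, raise Nanopore coverage to around 30× before combining. Genome-wide indels are still likely to be better from Illumina.
4. Test the decision, because labs report mixed outcomes and these cutoffs are approximate. Downsample a truth genome the model never saw to your depths, then call each platform separately and both together.
5. For SNPs and indels in turn, calculate (1 − joint F1)/(1 − best single-platform F1). Combine only if this is below one for the variants you need.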